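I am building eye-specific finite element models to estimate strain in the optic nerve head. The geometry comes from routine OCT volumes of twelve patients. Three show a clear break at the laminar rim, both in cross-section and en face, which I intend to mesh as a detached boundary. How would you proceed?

Verify those breaks first, because detachment will strongly affect local strain. Scleral birefringence can black out attached tissue in both views on conventional OCT.

Have those three eyes imaged with two orthogonal polarization channels and matched reference powers. Pinpoint each break in the coherent sum, |E1 + E2|², then examine the same location in the polarization-independent |E1|² + |E2|². Mesh it as attached if tissue reappears, and as detached if it stays dark without shadowing.

Failing that, run both geometries and label the breaks as suspected, stating that birefringence artifact remains possible.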